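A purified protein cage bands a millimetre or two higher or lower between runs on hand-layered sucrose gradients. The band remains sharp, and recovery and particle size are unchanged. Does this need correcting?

No, this doesn't need correcting. A shift of a millimetre or two is normal for hand-layered gradients, and a sharp band with unchanged recovery and particle size says that the cage is behaving consistently. Small differences in layer volumes, mixing at the interfaces and standing time before the spin easily account for it. In a tube 14 mm wide, a millimetre is only about 150 µL.

Just collect the band by where it actually is in each tube. If it is visible, shine a narrow light down the tube against a dark background and mark its position before drawing it off. If you collect fixed fractions, keep one extra on either side and check by absorbance at 280 nm or on a gel before pooling.

Position only matters if you want to compare sedimentation, for example between empty and loaded cages. In that case, pour the gradients together from the same stocks and spin them in the same run, with a reference sample in one tube.

It would be worth looking again if the band broadened or split, a pellet appeared, or the position moved steadily in one direction over successive runs. Otherwise, carry on as you are.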